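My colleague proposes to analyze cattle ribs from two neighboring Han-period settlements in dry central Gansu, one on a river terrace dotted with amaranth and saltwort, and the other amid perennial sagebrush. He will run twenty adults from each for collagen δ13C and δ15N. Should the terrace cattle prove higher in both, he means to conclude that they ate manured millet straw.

Amaranth and saltwort are wild C4 annuals. In this part of China, such herbs average about 2‰ above biennial and perennial C3 herbs in leaf δ15N, with amaranth especially high, so browsing them could mimic manured straw. Since labs get different results, he should measure the gap between plants growing together on unmanured local ground. He should multiply it by the terrace herd's extra C4 share of nitrogen intake, estimated from δ13C and forage nitrogen content, and subtract the product from the δ15N difference. If nothing clear remains, he should drop the manuring claim.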